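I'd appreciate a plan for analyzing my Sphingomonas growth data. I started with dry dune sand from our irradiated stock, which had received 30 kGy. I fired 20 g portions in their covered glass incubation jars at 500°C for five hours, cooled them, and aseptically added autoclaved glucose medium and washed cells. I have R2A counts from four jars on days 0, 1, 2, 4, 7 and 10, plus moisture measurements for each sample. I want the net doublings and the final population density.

You can use your R2A counts directly as counts of Sphingomonas. The concern with irradiated soil arises when radiation is the only treatment, since tolerant cells may persist in the dry material and multiply after wetting. Your sand then spent five hours at 500°C in the jars you used for incubation. Neither cells nor spores survive that, and the medium was autoclaved, so there is no reason to search for survivors or sterilize again.

1. For each jar and date, choose a dilution with roughly 30 to 300 colonies per plate and average the replicate plates.
2. Divide that average by the volume plated in mL, multiply by the fold dilution and multiply by the total volume of the original suspension. This gives the colony-forming units recovered from the sample.
3. Divide by the sample's dry mass. If your moisture value, w, is grams of water per gram of dry sand, dry mass is wet mass divided by (1 + w).
4. Plot log10 of the count per gram against time for each jar. Look for the point at which successive counts stop rising beyond their ordinary scatter.
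5. Take N from that plateau. If counts are still rising between days 7 and 10, use the last value and call it the day-ten density.
6. Calculate net doublings for each jar as log2(N/N0). Use the measured day-zero count as N0, because extraction seldom recovers every cell added. A hundredfold rise, for example, corresponds to about 6.6 doublings.
7. Report the mean and standard deviation of the doublings and of the log10 final densities. Your sample size is four, since plates from one jar are technical replicates.

Describe the result as net growth of recoverable cells in fired sand supplied with glucose medium, and include the firing conditions in your methods.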